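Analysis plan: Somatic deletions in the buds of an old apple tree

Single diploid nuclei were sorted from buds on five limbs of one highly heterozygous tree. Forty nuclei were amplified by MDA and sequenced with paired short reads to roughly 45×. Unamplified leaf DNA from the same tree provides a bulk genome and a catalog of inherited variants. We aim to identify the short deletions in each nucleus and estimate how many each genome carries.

Candidates will be distinguished from amplification chimeras by their linkage to inherited heterozygous SNPs. The key decision is that a lone reference-like read will not disqualify a deletion. Such reads arise from mapping and clipping errors, and treating them as decisive can eliminate close to a third of true events. The artifacts admitted as a result are handled in stages 3 and 5.

1. Reads are compared with the consensus of clipped sequence at each junction. Those above 70% identity count as support when clipped within 3 bp, or when unclipped but discordant with the reference. Pairs straddling the deletion count when their inserts lie over three standard deviations above the mean.
2. At least two supporting reads are required, and the SNP allele with more support identifies the carrier haplotype. A candidate fails if any linked SNP reveals a second non-supporting carrier read or any support on the other haplotype.
3. It also fails if inverted pairs exceed 40% of supporting pairs, or if mean minor allele fraction at enclosed heterozygous SNPs exceeds 10%.
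4. The leaf bulk is used to exclude inherited deletions, and sites it covers uninformatively are dropped. The linkage rule is not applied to mosaic variants in the bulk, where intact carrier haplotypes are expected.
5. Each nucleus receives its own threshold. The ratio T(c) of candidates with c supporting reads to positions with c phaseable reads is modeled as k1 + E(c), where E(c) = k2·exp(−k3(c−2)) and no parameter is negative. True deletions are assumed to form the plateau and errors the decay. Calls are retained from the smallest t for which ΣE(c)/ΣT(c) over c ≥ t is less than 0.1. A failed fit or absent decay excludes the nucleus.
6. Burden is obtained by scaling k1 to the apple genome, because observed counts omit unphaseable regions.

Performance in plants is uncertain. Recovery of known, phaseable heterozygous deletions will therefore be measured at tolerances of zero and one, and again after any change in depth or chemistry. Precision will be assessed against unamplified clonal material if a related culture is obtainable, as rereading MDA products preserves early chimeras. Kilobase deletions, above all those with homologous junctions, will be labeled provisional and examined for reduced internal depth and heterozygosity.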